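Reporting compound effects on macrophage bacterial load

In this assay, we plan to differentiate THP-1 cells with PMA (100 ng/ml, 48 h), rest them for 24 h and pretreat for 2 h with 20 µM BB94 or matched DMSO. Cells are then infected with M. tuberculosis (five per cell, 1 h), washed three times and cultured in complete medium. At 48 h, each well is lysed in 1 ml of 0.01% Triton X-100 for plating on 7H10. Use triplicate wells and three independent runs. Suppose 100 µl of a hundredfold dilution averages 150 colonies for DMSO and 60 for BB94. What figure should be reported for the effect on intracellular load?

Your counts convert to CFU per well by multiplying by 100 for the dilution and by 10 for the fraction plated. That gives 1.5 × 10⁵ for DMSO and 6 × 10⁴ for BB94, so the question is whether anything besides bacterial load could produce that ratio.

BB94 might leave fewer macrophages in the well. To explain the whole difference, it would have to remove about 60% of them. PMA-differentiated THP-1 cells have largely stopped dividing, so growth inhibition has little to act on, and a brief exposure to this metalloproteinase inhibitor is unlikely to kill or detach that many. The DMSO is matched, as are the PMA treatment and washes. A nuclear count in parallel wells would document cell retention, but I would not expect it to overturn the result.

Triton deserves a thought because 0.01% is slightly below its critical micelle concentration, so lysis could be incomplete, particularly in an isotonic diluent. However, an equal loss in both arms cancels in the ratio. BB94 would have to make recovery 2.5 times worse two days after treatment, and there is no good reason to expect that. M. tuberculosis tolerates this much detergent, and the washes and dilution leave negligible Triton or BB94 on the agar. Remove the medium before lysis as usual, so that you count cell-associated bacteria, and check that the monolayer has dissolved.

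I would report a 60% reduction in intracellular CFU per well at 48 h relative to DMSO, equivalent to 2.5-fold or 0.40 log₁₀, with the interval calculated from the three independent runs. Describe it as the effect of BB94 pretreatment on load. Attributing it specifically to reduced uptake or reduced intracellular growth would require a count just after the washes.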